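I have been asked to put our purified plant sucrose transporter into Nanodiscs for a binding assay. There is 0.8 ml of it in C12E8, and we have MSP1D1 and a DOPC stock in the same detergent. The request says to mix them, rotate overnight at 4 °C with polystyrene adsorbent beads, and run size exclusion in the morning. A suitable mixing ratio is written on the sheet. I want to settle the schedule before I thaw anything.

My first question is whether a night in the cold will hurt assembly. It can when methyl-β-cyclodextrin removes the detergent. In that case even a fluid lipid like DOPC gives fewer, less uniform discs at low temperature, probably because the detergent is captured faster than cold lipid can exchange. I would then assemble for 10–15 minutes at 30 °C and chill afterwards.

Here, though, beads remove the detergent, and they do it gradually over hours. That concern does not carry over to them. DOPC is fluid at 4 °C, and the cold is kind to the transporter, so I will follow the request as written.

1. I will wash the beads in methanol, then thoroughly in water and buffer, and keep them wet.
2. I will total the detergent from the protein and lipid stocks and check that the planned amount of beads has ample capacity for it.
3. I will combine transporter, MSP1D1 and DOPC at the listed ratio, check that the mixture is clear, and leave it on ice for about an hour. I will keep back a little starting protein for comparison.
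4. I will add the damp beads and rotate gently overnight at 4 °C.
5. In the morning I will draw off the liquid and spin it at 100,000 × g for 20 minutes at 4 °C to remove aggregates.
6. I will run the supernatant on a cold size-exclusion column in detergent-free buffer, following absorbance at 280 nm.
7. I will check on a gel that transporter and scaffold elute together ahead of empty discs, then pool those fractions for the binding assay.

If the peak is poor, I will look first at the lipid ratio and at whether detergent removal was complete. The beads go in this evening, in the cold room.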